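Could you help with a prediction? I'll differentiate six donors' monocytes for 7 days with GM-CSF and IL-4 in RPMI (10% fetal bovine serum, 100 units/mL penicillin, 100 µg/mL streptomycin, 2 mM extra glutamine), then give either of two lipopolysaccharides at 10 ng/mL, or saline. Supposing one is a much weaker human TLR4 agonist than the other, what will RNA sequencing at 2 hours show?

Expect the strong agonist to induce a large early inflammatory and interferon programme, and the weak one to give a much smaller version of largely the same response, lying closer to saline.

Your cells will be immature monocyte-derived dendritic cells, which express TLR4 and MD-2, and the serum supplies LPS-binding protein and soluble CD14. A potent LPS at 10 ng/mL stimulates them well. By 2 hours, MyD88 and NF-κB signalling should have raised TNF, IL6, IL1B, CXCL8, CCL3, CCL4, NFKBIA and TNFAIP3. The TRIF and IRF3 branch should have induced IFNB1, with CXCL10 and the IFIT genes rising. CD83 and CD40 transcripts will be up, while the full secondary interferon response and maturation come later.

The weak agonist will form fewer active receptor dimers, so fewer genes will pass significance and fold changes will be smaller. Sensitive NF-κB targets may still respond while IFNB1 and its downstream genes barely move. If it is weak enough, it could look almost like saline.

A week in penicillin, streptomycin and extra glutamine could in principle nudge baseline expression, but these are routine concentrations in which such cells differentiate and respond to LPS normally. All three arms also share the medium, so any small shift is common to them and will not create or hide a large potency difference.

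Include donor as a blocking factor in the analysis, since response sizes will vary, and expect the same ordering across all six: strong, then weak, then saline.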